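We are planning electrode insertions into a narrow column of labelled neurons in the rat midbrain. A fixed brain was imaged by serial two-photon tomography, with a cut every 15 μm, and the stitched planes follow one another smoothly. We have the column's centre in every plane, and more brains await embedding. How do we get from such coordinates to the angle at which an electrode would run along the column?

Each recorded position equals the true position plus its plane's offset, d. Offsets barely differ between neighbours but can accumulate to a few hundred microns, mainly along one axis, mimicking tilt. That magnitude comes from one instrument, so measure yours.

A sphere's cross-sections share one lateral centre, so between planes i and j its true position cancels, leaving y_i − y_j = d_i − d_j. Therefore embed the next brain among spherical fluorescent beads spanning several sections. Solve all beads' equations together by uncertainty-weighted least squares, fixing d_1 = 0. The column's angle is arctan[(Δy − Δd)/Δz]. Repeat for x.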